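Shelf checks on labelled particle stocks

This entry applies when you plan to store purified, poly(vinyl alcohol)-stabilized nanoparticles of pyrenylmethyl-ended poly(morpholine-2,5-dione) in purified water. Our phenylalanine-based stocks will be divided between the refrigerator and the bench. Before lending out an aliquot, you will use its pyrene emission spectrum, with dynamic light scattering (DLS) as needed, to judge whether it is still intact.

1. Establish the direction of change with a hydrolysed control, because waiting for I_III/I_I to drop would pass degraded stock. Incubate triplicates with and without 2 mM NaOH for 24 hours at 37 °C, taking fluorescence and DLS readings before and afterwards. Only treated tubes should rise and lose count rate.
2. Measure everything at about 6.5 µg/mL, exciting at 339 nm and dividing 387 nm emission by 376 nm emission. Baselines should repeat to about 0.01, because hydrolysis adds just 0.06 to 0.08 or so.
3. Accept about 0.6 as normal, since intact particles give a water-like ratio.
4. Pair every shelf reading with a count rate, because the ratio's behaviour over long storage is uncertain.
5. If you also compare digestion rates, use about 167 µg/mL proteinase K at 37 °C and rank by time to the peak. Record the whole curve, since the ratio later recedes partway. The peak is not the finish, as roughly a third of the count rate persists.
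6. Issue stocks whose ratio and count rate are unchanged, and withdraw those that rise and lose counts. If control blanks drift equally or nothing shifts, judge by DLS alone.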